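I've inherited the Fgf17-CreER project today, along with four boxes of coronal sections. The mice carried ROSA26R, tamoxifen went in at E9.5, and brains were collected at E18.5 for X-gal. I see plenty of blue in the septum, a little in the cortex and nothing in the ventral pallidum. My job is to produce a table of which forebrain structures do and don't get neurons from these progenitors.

I can fill in the positive entries now. The pallidum is harder, because it would look the same if it had no descendants, if their ancestors never recombined, or if the neurons weren't expressing enough reporter.

Recombination is my first suspect, given that ROSA26R can label most adult forebrain neurons with the right driver. I'll confirm that Cre is active before these neurons are produced and find out whether our allele retains a neomycin cassette, which should come out. A pulse marks cells about 12 to 48 hours later, so E9.5 might be too late. I'll compare E8.5, E9.5 and E10.5.

Even good timing won't settle a negative entry. This lineage and Fgf8-CreER are the two in which ROSA26R seems to miss neurons, already by E18.5, and nobody knows why. Labs don't agree on its completeness, and the evidence is qualitative. I can't scale my counts or assume the pallidum hides anything. I need to look.

The key experiment is two separate crosses, one to ROSA26R and one to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. I'll dose identically, collect both at E18.5 and align section levels. ROSA26R will show me the progenitors, which Tau cannot. If only Tau labels the pallidum, the old slides probably gave a false negative.

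I'll also raise Tau animals to about six weeks and co-stain for subtypes, including ChAT for cholinergic neurons. Double-positive cells over reporter-positive cells will tell me what the lineage is made of. Double-positive cells over marker-positive cells will tell me how much of each subtype is labeled. I want both, since a few cells could be most of a rare population. The best-labeled subtype gives me a rough floor for recombination efficiency.

Anything unexpected gets a no-tamoxifen control and Cre in situ hybridization. For now, my pallidum entry reads "no contribution detected with Fgf17-CreER, E9.5 tamoxifen and ROSA26R."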